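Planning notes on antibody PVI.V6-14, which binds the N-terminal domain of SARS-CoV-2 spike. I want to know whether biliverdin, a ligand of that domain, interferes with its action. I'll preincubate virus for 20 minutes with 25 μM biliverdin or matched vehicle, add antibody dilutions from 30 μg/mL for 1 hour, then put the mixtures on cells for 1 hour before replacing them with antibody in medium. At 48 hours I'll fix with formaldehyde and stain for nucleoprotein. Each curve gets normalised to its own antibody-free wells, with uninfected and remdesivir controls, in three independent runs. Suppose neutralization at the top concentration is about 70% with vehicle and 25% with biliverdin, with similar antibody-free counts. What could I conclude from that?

My first worry is that 25 μM biliverdin might act on the virus or cells and shift the apparent neutralization of any antibody. Going from 70% to 25% means that residual infection rises from 30% to 75%, a 2.5-fold change. A general effect on infectivity or cell health should also appear in the antibody-free wells, yet those counts are similar, and each curve is normalised to its own baseline. Provided infection isn't saturating, that explanation looks weak.

Could biliverdin disable the antibody itself? At 30 μg/mL, IgG is about 0.2 μM, so the pigment is in large excess. Still, it would have to remove much of the antibody's activity, and I see little reason for a normal haem metabolite to do that indiscriminately. Its known binding to the very domain this antibody recognises is a much simpler explanation. A receptor-binding-domain antibody, tested at a partly neutralizing dose, would check this.

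I also notice that the replacement medium contains antibody but apparently no biliverdin. Any later rounds of infection would therefore meet unopposed antibody, which would shrink the difference and could not readily create it.

I would conclude that biliverdin substantially reduces neutralization by PVI.V6-14 under these conditions, most likely by hindering its binding to the N-terminal domain. Distinguishing direct competition for the pocket from a conformational change in the epitope would take binding and structural evidence. I would report the full curves and the drop at 30 μg/mL, giving the biliverdin IC50 only as greater than 30 μg/mL.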